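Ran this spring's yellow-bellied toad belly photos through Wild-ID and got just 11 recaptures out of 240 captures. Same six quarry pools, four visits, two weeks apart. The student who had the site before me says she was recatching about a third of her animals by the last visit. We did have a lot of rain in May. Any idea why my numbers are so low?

My best bet is that Wild-ID is missing matches, although the rain could have lowered your recaptures too. First, compare like with like: her third was for the last visit, whereas your 240 includes the first, when recaptures were impossible. Even so, with about 60 captures per visit, you could be at no more than 18% on the last.

- Glare, mud, bent bodies and background all spoil matching. Crop tightly to the belly, orient every image head up, and rerun, inspecting all 20 candidates each time.
- Rain sends these toads into fresh ruts and puddles and brings new animals in. Search temporary water within a few hundred metres next time.
- You may be sampling more animals or a different mix. Compare her catch totals, effort and proportion of juveniles with yours.

To tell these apart, take 20 unmatched toads from the last visit and compare them by eye against all the earlier photos. At her rate, you should find roughly four to six missed recaptures. If you find any, fix the images, or match the whole set by eye, which is manageable with 240. If you find none, the low rate is probably real, and I'd use an open population model and add visits.

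Ask for her photos too, since adult patterns are stable and matches would show which residents remain.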